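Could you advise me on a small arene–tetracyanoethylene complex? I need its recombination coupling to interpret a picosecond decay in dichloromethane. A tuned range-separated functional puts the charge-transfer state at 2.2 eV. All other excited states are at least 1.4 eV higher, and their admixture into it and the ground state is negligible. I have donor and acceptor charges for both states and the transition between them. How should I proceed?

The usual choice is two-state fragment charge difference, whose weakness is that other states can contaminate the transition charge difference. That happens when charge-transfer states sit within a few tenths of an electronvolt of local excitations. The large gap to the ground state then amplifies the error, and recombination couplings can come out 30 to 100 times too high.

Your charge-transfer state, however, has no neighbor within 1.4 eV, and neither of your two states mixes appreciably with any others. Go ahead with the two-state calculation.

Form the donor-minus-acceptor charge elements, label the ground state 1 and the charge-transfer state 2, and evaluate this expression with ΔE = 2.2 eV:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Next, obtain the driving force from relaxed geometries with state-specific solvation, and calculate a Marcus–Levich–Jortner rate. Reports differ on how widely pairwise couplings hold up, so check that rate against your decay. If they disagree, examine the driving force and reorganization energy first, since inverted-region rates are very sensitive to both.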